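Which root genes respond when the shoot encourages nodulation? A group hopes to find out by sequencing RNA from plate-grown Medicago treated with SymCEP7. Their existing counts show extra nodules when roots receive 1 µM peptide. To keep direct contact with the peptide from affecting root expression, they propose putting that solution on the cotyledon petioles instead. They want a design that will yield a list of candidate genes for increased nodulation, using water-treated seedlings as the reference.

The concentration a receptor encounters depends on where the peptide is applied. Write this schematically as E = aC, where E is exposure, C is applied concentration and a describes access.

The receptor, CRA2, acts in the shoot vasculature. Most root-applied peptide remains outside the endodermis, so a is probably far larger for petioles. Matching exposure then requires C(shoot) = C(root) × a(root)/a(shoot), a much smaller dose.

If the response merely saturated, overshooting would be harmless. For unknown reasons, it reverses. Petiole doses of 10 pM to 10 nM promote nodulation, 100 nM has no detectable effect, and 1 µM reduces and delays it. The proposed libraries would thus describe inhibited plants under the label of promotion.

The design follows from this reasoning.

1. Because a is unknown, measure the curve, using water and tenfold steps from 1 pM to 1 µM. Take 10 nM as the positive control.
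2. Because routes must stay separate, hold shoots clear of sloped, nitrogen-free agar and prevent runoff. Give four-day-old petioles 10 µl, replenished to that volume daily for five days.
3. Because the susceptible root zone responds for only about 48 hours, start by inoculation. Root uptake itself takes about two days, so root comparisons must start at least that far ahead. Timing is only lightly tested, so stagger pilot starts to check it.
4. Because inhibition includes delay, count early and on day 14, with about 24 plants per dose and an independent repeat.
5. Because the effect changes sign, make dose categorical and test each level against water, two-sided. Follow null or negative results with lower doses.
6. Because the genes should reflect CRA2 signalling, verify that the mutant shows no promotion, and that only wild-type shoots increase miR2111 precursors after 48 hours at 10 nM.

Only then should the group sequence roots, using a verified promoting dose.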